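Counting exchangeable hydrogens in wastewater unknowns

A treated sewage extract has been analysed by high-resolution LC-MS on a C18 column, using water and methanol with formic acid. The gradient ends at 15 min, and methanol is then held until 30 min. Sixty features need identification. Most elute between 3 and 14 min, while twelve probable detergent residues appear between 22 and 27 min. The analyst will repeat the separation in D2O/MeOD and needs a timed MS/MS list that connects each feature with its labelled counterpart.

Surfactants with a polar head and a long apolar tail that normally elute during the methanol hold can elute up to about 10 min earlier in D2O/MeOD. They bunch into sharper peaks near the end of the gradient. Most gradient peaks move only a few tenths of a minute, so copying the normal retention times serves them well but can miss the detergents entirely.

1. Classify each feature by its likely structure and by whether it elutes during the gradient or the hold.
2. Give gradient features about ±0.4 min initially.
3. Open the acquisition and matching windows for every late feature about two minutes before the gradient ends, and close them after its normal retention time. Here, a feature at 25 min needs roughly 13–27 min. Look first at 15–18 min, but keep the whole window, because some late compounds stay put.
4. Calculate precursors for each plausible number n of hydrogens on O, N or S. Relative to the normal ions, [M+D]⁺ gains (n+1) × 1.00628 and [M−D]⁻ gains (n−1) × 1.00628. Isolate about 1 m/z, remembering that a carbon-13 peak lies only 0.0029 Da below a single deuterium shift.
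5. Put these precursors on an inclusion list. Expect to lose about half the signal on average. Weak negative ions may disappear, although sharpened peaks may become taller.
6. Run standards, including late surfactants, in both eluents. Plot deuterated against normal retention, and narrow the gradient and hold windows separately.
7. Confirm each pair by accurate mass, corresponding fragments and consistent movement of homologues. Fragments can acquire deuterium in the collision cell even when their precursor has none.

If a late feature seems absent, search the earlier full-scan data before lengthening the run.

The mechanism is unestablished, and the evidence comes mainly from anionic surfactants on one column type, so let your standards establish the direction and size of the shift. The effect does not apply to post-column exchange.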